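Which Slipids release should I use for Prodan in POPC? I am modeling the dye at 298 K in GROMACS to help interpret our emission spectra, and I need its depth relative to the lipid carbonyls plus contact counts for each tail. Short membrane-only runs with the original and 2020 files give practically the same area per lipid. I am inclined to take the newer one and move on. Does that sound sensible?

For a dye at the carbonyls, I would begin with the original. Matching areas cannot settle this. The 2020 refit gains accuracy in the headgroup and glycerol while distorting the start of the chains. Expect roughly fourfold more sn-1 order error, and expect the two esters to end up side by side in depth. Those are the very groups you are measuring from.

Here is how to check. Steps 2 to 4 matter most.

1. Extend both dye-free runs with the same settings: Verlet lists, particle-mesh Ewald, dispersion corrections and both cutoffs at 1.4 nm. The original tolerates 1.2 nm, but 1.0 nm inflates the area by a couple of percent.

2. Work out S = ⟨3cos²θ − 1⟩/2 hydrogen by hydrogen, where θ is the angle from the C–H bond to the bilayer normal. Take three mean absolute deviations from NMR, one for headgroup plus glycerol and one for each chain. In a single overall figure, the gain and loss nearly cancel.

3. Look at C2 and C3. Two hydrogens on one carbon count as split if they differ by more than 0.02. The update gets glycerol g1 splitting right but adds false splitting in sn-1. Neither release quite captures the top of sn-2.

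4. Plot each ester's density separately and find its mean distance from the bilayer center. You want |z(sn-2)| − |z(sn-1)| above zero by more than its block-averaged error. Overlap is a warning however good glycerol looks. Check the terminal methyls as well, since the update also loses the deeper sn-1 tip.

5. Compare head-to-head and Luzzati thicknesses with measurements interpolated to 298 K. Luzzati thickness is the distance between the points where water reaches half its bulk density.

6. Pick whichever describes Prodan's surroundings best, and state its weakness. For the original, that is glycerol detail. A probe confined to the headgroups might do better with the update.

This advice has a slim basis in POPC at one temperature, and the ester offset is argued from structure. Effects on solutes are not established, so get your per-tail counts from both releases.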